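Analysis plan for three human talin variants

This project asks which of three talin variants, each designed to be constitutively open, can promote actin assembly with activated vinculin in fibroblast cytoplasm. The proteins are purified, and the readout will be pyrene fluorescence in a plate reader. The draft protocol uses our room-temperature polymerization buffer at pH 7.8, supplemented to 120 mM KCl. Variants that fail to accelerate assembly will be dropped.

No variant will be dropped using the draft buffer. Raising salt alone screens binding while omitting the warmth and lower pH that favor assembly, so working variants could score as inactive.

The primary condition will combine 37 °C, pH 7.0 and 100 mM KCl, with 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT. We will adjust the MOPS buffer warm, check well temperatures and pilot 1.5–2.5 µM actin for a measurable lag.

The endpoint is maximum slope divided by the actin-only maximum slope under identical conditions. It will be calculated for single proteins and for each pair across a low micromolar vinculin titration.

Every pair will also run at 25 mM KCl, pH 7.8 and 20 °C. Pairs positive only there will be classed as functional but inactive in the primary condition. Pairs negative in both will have their preparation and activation investigated.

Primary positives will proceed to TIRF filament counting, profilin testing and titration toward 150 mM KCl, since tolerance beyond 100 mM is unknown.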